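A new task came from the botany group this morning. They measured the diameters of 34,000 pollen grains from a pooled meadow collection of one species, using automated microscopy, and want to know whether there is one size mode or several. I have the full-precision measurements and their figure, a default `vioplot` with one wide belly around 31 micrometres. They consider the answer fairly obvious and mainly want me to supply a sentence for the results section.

I cannot get that sentence from the belly alone. Smoothing widens each underlying group: with spread σ and Gaussian bandwidth h, equal groups keep separate peaks only when more than 2√(σ² + h²) apart. Default `vioplot` can lose a real valley at around two and a half σ. It is tempting to argue that 34,000 grains must make h negligible, but that assumes a textbook rule which the software may not follow.

So I will begin with `diptest::dip.test(diameter)`, which needs no bandwidth. Full precision helps, as heavy rounding can mislead it. If p is small, I have evidence against one mode despite their figure.

For a second view I will use `DataVisualizations::MDplot`. If it will not install, I can approximate it by taking r as the 20th percentile of pairwise distances, counting grains within r of each position across the observed range, and plotting count/(2nr), where n is the number of grains. A fine histogram goes alongside.

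On top I will draw a normal curve centred on the median, with standard deviation IQR/1.349. A flatter crown or shoulders in the data would suggest a mixture, though no more than that.

I must also avoid inventing structure. This density estimate can inflate ripples, and their violin can play down asymmetry, so I will check features against quantiles, the minimum and maximum, and D'Agostino's skewness test.

Then comes sensitivity. I will generate `rnorm(34000) + d * rbinom(34000, 1, 0.5)` for d = 0 and for several values from 2 to 3, testing about 100 samples each and plotting them the same way. The rule of thumb comes from idealised groups and visual calls on particular software versions, and unequal pollen classes would probably need a wider gap.

My sentence will name the test and plot. If all is quiet, it will say "no evidence of multimodality" and give the detectable separation. It will not claim one pollen type, because equal Gaussian groups closer than 2σ share a single peak.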